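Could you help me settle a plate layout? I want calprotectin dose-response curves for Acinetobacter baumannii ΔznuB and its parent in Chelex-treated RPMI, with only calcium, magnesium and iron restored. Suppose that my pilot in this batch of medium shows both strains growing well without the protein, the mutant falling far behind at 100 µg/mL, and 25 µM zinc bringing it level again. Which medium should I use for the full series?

Use the medium from your pilot. The reason to consider changing it would be that, in Chelex-treated RPMI short of both manganese and zinc, ATCC 17978 and its ΔznuB mutant can both grow so badly that their difference in calprotectin sensitivity disappears. The remedy then is 25 µM manganese with no added zinc. Labs get differing results with that, which is why a check in your own medium decides the matter.

The pilot you describe would be that check. Your parent grows well, the mutant separates from it, and zinc removes the difference, so there is no concealed defect to bring out.

Keep the same batch of medium and run both strains across 0–400 µg/mL calprotectin. Include 25 µM zinc, 25 µM manganese and the two together as ordinary add-back controls. Look over the raw curves, then express growth at 10–12 hours relative to the same strain and medium without calprotectin. Go ahead with neither manganese nor zinc added to the main series.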